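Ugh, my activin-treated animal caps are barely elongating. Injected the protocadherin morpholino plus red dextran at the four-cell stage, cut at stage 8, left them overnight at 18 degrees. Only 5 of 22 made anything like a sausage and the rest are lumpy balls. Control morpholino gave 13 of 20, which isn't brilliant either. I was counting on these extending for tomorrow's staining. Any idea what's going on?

My best bet is that they're still young, with a real morpholino effect on top. Assuming these are Xenopus laevis, overnight at 18 degrees may only get you to late gastrula or early neurula, and elongation is clearest around stages 17 to 20. Check intact siblings now. If they're younger than that, move the caps to 21 or 22 degrees and rescore in four to six hours.

If the siblings are old enough and controls remain mediocre, suspect weak induction. Use a fresh activin aliquot at about 5 to 10 ng/ml with 0.1% BSA to stop it sticking to plastic. Get caps into it immediately, because they soon curl over the responsive inner surface. Uneven cutting also adds variation, so take equal squares from the very top and keep them apart on agarose.

The drop from 65% to 23% may well be your phenotype, since protocadherins such as PAPC are needed for convergent extension. Look at the dextran. If the balls are bright and the five sausages are dim or patchy, the effect follows the morpholino. Intact, healed balls fit a movement defect, whereas shedding of opaque white cells suggests toxicity, in which case try half the dose. Next time, inject all four blastomeres animally, pick evenly red embryos, and include uninjected caps with and without activin. Rescue with morpholino-resistant mRNA will test specificity.

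I'd go ahead with tomorrow's staining. Once controls have extended, photograph everything for length-to-width ratios and fix both groups together, balls included, for an hour or two in MEMFA if that suits your stain. Freeze a few from each group first for brachyury and chordin RT-PCR, because normal expression would argue that movement failed despite good induction. If controls never improve, stain any injected siblings you kept and repeat the caps with fresh activin.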